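Dear colleague,

When very little activity earns a full score, a badly weakened process scores as well as a healthy one. Phage researchers face this when counting cleared spots on bacterial lawns. A defense gene may curb multiplication while the count holds steady, probably because diminished infections still clear a spot. Replicate plates can agree beautifully and all understate the protection. Keep that in mind as we consider your thesis experiment.

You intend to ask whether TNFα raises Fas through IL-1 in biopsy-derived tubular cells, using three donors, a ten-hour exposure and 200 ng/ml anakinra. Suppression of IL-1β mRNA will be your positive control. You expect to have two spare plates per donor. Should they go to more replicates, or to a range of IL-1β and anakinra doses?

Your verdict rests on an output whose appetite for signal you haven't measured, and if that appetite is small, even a deep cut won't show. Fas would be your spot count, kept up by the signaling that anakinra misses. More replicates would only make you surer of a possibly false independence.

Spend the plates on doses. The phage worker can switch assays, but Fas is your question, so you must calibrate on it. It nears its plateau at around 40 pg/ml IL-1β, far earlier than your control transcript, which is probably why that control can fall tenfold while Fas doesn't budge.

On the first plate, dilute IL-1β until Fas reaches baseline. On the second, vary anakinra against a fully inducing dose that covers likely endogenous exposure. Use a nontoxic concentration that brings Fas itself close to baseline. If none does, report that an unchanged TNFα response leaves IL-1's role unresolved.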